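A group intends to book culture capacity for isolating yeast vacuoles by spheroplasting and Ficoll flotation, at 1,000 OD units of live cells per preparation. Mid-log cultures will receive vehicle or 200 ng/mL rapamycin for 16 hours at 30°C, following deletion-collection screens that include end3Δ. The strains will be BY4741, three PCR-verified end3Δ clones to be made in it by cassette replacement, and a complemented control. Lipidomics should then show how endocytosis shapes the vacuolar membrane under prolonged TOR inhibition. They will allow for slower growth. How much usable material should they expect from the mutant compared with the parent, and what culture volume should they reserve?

Sixteen hours in 200 ng/mL rapamycin is a long arrest, during which cells enlarge, store carbohydrate and strengthen their walls. Suppose the mutant flasks reach 1,000 OD units as planned. What else would give that reading? Swollen, clumped or dead cells all scatter light, and cells lacking End3 have actin and wall defects that could make prolonged arrest hard to survive. Allowing for slower growth corrects for none of this.

Do the screens offer reassurance? Only a little, since a growth score does not measure the fraction alive at sixteen hours, and a long-propagated collection strain may carry suppressors that fresh deletions lack. Three verified clones and complementation guard well against a wrong construct or a stray mutation, but all three clones could share a real survival defect.

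Now suppose the gradient yields almost nothing. Temperature sensitivity is an unlikely sole cause, as 30°C is usually tolerated. But toughened walls could resist digestion, even in the parent, while fragile mutant spheroplasts could burst early. Either would break the link between OD and vacuole yield. A thin band could also come from an unrepresentative minority, with lipids that would be mistaken for an effect of endocytosis.

The arithmetic shows how much this matters. At an illustrative harvest OD of 2, a fully viable culture supplies one preparation from 500 mL. At OD 1 and 20% viability it takes 5 litres, and brings four dead cells for every live one. The stated facts cannot distinguish these cases, so the mutant will probably yield less, but no ratio is defensible yet.

They should hold the booking for one small pilot of all five strains, with and without drug, measuring live fraction, spheroplast conversion and vacuole recovery. If the mutant stays mostly alive and converts well, they should reserve litres per preparation equal to one divided by the product of harvest OD and live fraction, scaled for recovery. If it mostly dies or resists digestion, they should shorten treatment for every strain until it performs adequately, and size the booking on that.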